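Macromolecules supply about half of the peak used to measure GABA in brain spectra. I read that when their shape is left out of the fit, the GABA shape can widen, probably swallowing both them and an unrelated neighbour, while the residuals look excellent.

Something similar happens with cell family trees. Freezing a roughly clustered tree and refitting only its dates can inflate the growth rate, possibly because misplaced cells force divisions early. Both fits seem to pay for a wrong structure with whatever remains adjustable.

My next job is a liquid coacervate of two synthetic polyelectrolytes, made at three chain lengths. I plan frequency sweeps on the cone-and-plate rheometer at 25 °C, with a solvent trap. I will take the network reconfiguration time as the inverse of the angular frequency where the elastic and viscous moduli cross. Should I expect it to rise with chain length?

I am imposing a structure too, because that conversion assumes one relaxation mode. Anything omitted must leak into my only adjustable time. Fast chain motion would be my missing macromolecules, and the single mode my frozen tree.

Those estimates come out too high, but the two-mode equations say mine would be too low. Once the fast mode's viscosity exceeds roughly a quarter of the slow mode's, the crossover time lies nearer the fast time. My series could look flat even if longer chains rearrange much more slowly.

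For these polymers that is only a suspicion. I will fit both moduli together with one Maxwell component and then two, comparing residuals and an information criterion. If two are needed, I will rank chain lengths by the slower time, after confirming that its inverse lies within my sweep.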